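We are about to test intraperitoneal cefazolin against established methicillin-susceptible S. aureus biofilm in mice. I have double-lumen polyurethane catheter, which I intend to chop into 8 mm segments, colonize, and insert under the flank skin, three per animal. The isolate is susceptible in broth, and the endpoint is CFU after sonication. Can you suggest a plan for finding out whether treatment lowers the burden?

The most important change is to cut every segment lengthwise before inoculation, opening both channels. Under the skin there is no flow through the tubing, and tissue and immune cells clog it. Bacteria inside may escape cefazolin yet still be released by sonication, making treated mice resemble controls.

1. Soak the opened segments in serum overnight, incubate with about 10⁶ cells/mL for 90 minutes at 37°C, and rinse. Plate extras to check adhesion.
2. Insert them with the exposed channels facing down on the tissue, without overlap, in every group. Look for flipped pieces before closing.
3. Begin dosing once untreated counts plateau. Try day three, but verify that timing, and collect a baseline group then.
4. At removal, note orientation and plugging. Average log10 CFU per mouse, and subtract the treated mean from the vehicle mean.

Pilot this with vancomycin, 55 mg/kg intraperitoneally twice daily for five days. The gain from opening is poorly quantified, so include some intact segments, and repeat the main experiment independently. Success will not establish that cefazolin clears a closed catheter.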